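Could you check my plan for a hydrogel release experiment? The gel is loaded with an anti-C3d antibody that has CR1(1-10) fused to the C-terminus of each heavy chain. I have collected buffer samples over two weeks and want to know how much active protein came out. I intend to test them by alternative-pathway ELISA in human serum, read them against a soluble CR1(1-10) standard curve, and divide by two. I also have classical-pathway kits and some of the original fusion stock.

That calculation could overstate the release of intact fusion roughly three- to sixfold. In the alternative pathway, one mole of this format acts like about 6 to 12 moles of monomer, probably because its two units engage clustered C3b together. In the classical pathway it acts like about two, so no single conversion factor serves both assays.

Use your original stock, once verified as intact, for the standard curve in each pathway. Include the monomer on the same plates, and match serum dilution and buffer throughout. Calculate R = IC50(monomer) / IC50(fusion) for each pathway, using moles of intact protein, to establish your own ratios. The range I quoted comes from one protein family and is too broad for calibration.

Next, measure the fusion concentration in the samples independently and calculate their ratios too. If the alternative R falls to 1-3 while the classical R looks acceptable, suspect lost bivalency and check for clipping. If both fall, consider general inactivation or an overestimated concentration. Report the amount released and the activity retained in each pathway separately.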